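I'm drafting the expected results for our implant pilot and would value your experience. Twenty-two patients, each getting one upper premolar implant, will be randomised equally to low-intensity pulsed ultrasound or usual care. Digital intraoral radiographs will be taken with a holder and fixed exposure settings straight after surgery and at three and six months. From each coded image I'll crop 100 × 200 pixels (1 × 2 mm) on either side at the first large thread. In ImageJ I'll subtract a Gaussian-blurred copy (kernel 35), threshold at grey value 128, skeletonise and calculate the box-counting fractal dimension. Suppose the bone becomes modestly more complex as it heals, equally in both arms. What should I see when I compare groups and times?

You should see fractal dimension edge upwards from surgery to three and six months in both arms, with overlapping curves. That means a time effect, if the rise is large enough to detect, and no group difference or group-by-time interaction beyond chance.

I wonder about inconsistent cropping, since a small shift in such a small box samples different trabeculae. But the thread anchors its position, the holder and exposure are standardised, and the processing is fixed. With coded images, the remaining error should add scatter without favouring either arm. Randomisation should give similar baselines, and comparing each patient with their own baseline will show the shared healing trend most clearly.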